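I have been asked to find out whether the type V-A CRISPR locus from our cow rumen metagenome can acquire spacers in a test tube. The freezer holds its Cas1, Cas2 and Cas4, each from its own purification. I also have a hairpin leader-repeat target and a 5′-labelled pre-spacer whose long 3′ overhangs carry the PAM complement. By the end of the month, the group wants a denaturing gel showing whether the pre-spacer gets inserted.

These overhangs need trimming before integration, so my main decision is when Cas4 meets the DNA. Type I protocols would have me premix it with Cas1. However, separately purified type V-A Cas1 can switch Cas4's nuclease off, perhaps by binding it or by covering the DNA. A single mix could give a blank lane from perfectly good proteins. I will give Cas4 time alone.

1. I will make 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Cas4 needs the reductant.
2. I will titrate Cas4 and run a time course on 10 nM pre-spacer, looking for shortened DNA that persists. The PAM complement stalls this 3′ to 5′ exonuclease, but overdigestion is still possible. Full-site integration favours 27–29 nucleotides overall with overhangs of 4–6, and fails with overhangs below 3.
3. Unless that pilot suggests otherwise, I will treat the pre-spacer with 5 µM Cas4 alone for 30 minutes at 18 °C. A nanomolar dose is unlikely to be enough.
4. Only then will I add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin, for 30 minutes at 30 °C. The surplus Cas2 encourages full-site products.
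5. I will stop with EDTA and proteinase K, then separate half-site and full-site products by denaturing PAGE.

The evidence for this order is qualitative and comes from one system, and some Cas4 proteins need Cas1. My rumen enzymes therefore get staged, all-together and no-Cas4 lanes side by side. A pre-trimmed duplex without Cas4 will test the integrase. Cleavage with and without Cas1 will tell inhibition from dead Cas4, and a catalytic mutant will expose contaminating nucleases.

My fallback is to co-express and co-purify all three proteins. I will make no claim about PAM removal or orientation until I have sequenced the junctions.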